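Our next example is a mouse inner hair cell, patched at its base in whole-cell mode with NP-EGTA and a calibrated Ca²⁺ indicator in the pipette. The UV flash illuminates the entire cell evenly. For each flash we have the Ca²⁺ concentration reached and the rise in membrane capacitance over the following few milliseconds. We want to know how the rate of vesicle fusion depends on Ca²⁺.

Now, when would that pipette worry us? It would if we released Ca²⁺ at one end and timed its journey to the other. The cage is a chelator, and a steady supply of it probably makes the pipette a sink, slowing the spread and making one direction look faster. For that question, we would load AM esters and leave the cell unpatched.

But look at the illumination. Calcium rises everywhere together, so there is no journey along the cell to distort. We also measure the concentration actually reached, which already reflects whatever buffering we added. And we need electrical access to follow capacitance. Whole-cell recording is the right choice.

So carry on in the normal way. Check that series resistance and leak stayed stable, subtract the preflash capacitance, and fit the fast component of each rise with an exponential. Take the reciprocal of its time constant, and plot that rate against the measured postflash Ca²⁺. That curve is the relationship we wanted.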